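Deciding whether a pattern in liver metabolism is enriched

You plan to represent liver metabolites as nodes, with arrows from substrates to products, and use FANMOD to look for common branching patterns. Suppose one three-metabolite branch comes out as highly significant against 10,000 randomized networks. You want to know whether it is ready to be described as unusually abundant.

Calling it abundant could mistake a large share for a large number. Concentration is the branch's count divided by all connected three-node subgraphs, and it can rise while count falls. In bacterial metabolic data, the two give considerably different p-values for some subgraphs.

A single run also hides any dependence on the seed. Z-score p-values can differ by many orders of magnitude between runs in the E. coli transcription factor network under NetMODE. For liver data and FANMOD's per-edge switching, assume neither that failure nor stability.

1. Confirm which statistic the output tests, and obtain counts for every random network, using a script if necessary.
2. Run 10,000 networks under each of four seeds, retaining each metabolite's incoming, outgoing and bidirectional degrees.
3. For both statistics, compare histograms, means, standard deviations and the fraction of samples reaching the observed value.
4. If runs differ, try more switching and compare again, treating persistent differences as unresolved.

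Publish both labeled ranges, and call the branch enriched only in the statistic for which all four runs support it.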